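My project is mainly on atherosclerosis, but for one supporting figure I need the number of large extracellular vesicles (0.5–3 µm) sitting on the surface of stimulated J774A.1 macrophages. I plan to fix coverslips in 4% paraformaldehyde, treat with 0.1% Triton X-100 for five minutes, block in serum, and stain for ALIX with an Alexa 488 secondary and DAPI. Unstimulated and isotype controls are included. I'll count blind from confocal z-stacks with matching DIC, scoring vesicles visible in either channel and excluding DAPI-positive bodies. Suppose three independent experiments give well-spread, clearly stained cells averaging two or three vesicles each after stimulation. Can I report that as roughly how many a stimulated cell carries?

Your counting scheme handles several of the usual problems. Blinding limits scoring bias, z-stacks cover the whole cell surface, the isotype control addresses nonspecific staining, and excluding DAPI-positive bodies removes many apoptotic fragments. Vesicles of 0.5–3 µm are optically resolvable, and DIC lets you include those with little ALIX.

However, you want the number on a stimulated cell, and you are counting on a cell that has also been fixed, exposed to detergent and repeatedly washed. Paraformaldehyde crosslinks proteins but leaves lipids largely unfixed, and 0.1% Triton is above the concentration at which it forms micelles and extracts membranes. The cell body survives because it has a dense, crosslinked protein framework. A large vesicle with little internal scaffolding and a small attachment site may collapse or detach within those five minutes. Well-spread, clearly stained cells therefore tell you little about whether their vesicles survived.

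DIC cannot reveal that loss, because you acquire it from the same extracted specimen. Your unstimulated cells go through the detergent too, and may have few vesicles to lose, so you could see a convincing stimulation effect while missing most of the population. Three experiments would simply reproduce the bias. Two or three vesicles per cell could be the full number or a small remnant, and nothing in the present design separates those possibilities.

There is a substantial risk of undercounting, so I would not report that figure as the number a cell carries. Take the count from gently fixed, unpermeabilised coverslips instead, using DIC with a surface label such as fluorescent wheat germ agglutinin and keeping your DNA exclusion. Image a few of the same fields live beforehand to check that fixation itself neither removes vesicles nor raises blebs. The ALIX staining can then serve as supporting evidence of their identity.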